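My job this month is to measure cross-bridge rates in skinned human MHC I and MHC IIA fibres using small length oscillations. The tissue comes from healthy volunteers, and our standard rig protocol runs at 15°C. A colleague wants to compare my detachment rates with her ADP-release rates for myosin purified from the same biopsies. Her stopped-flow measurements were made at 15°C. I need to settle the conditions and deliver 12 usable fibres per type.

These rates come from fitting the force response of cycling cross-bridges to an imposed oscillation. Cycling is strongly temperature-dependent, so each rate belongs to the temperature at which I record it.

A cool bath would be a problem if I wanted body-temperature behaviour and had chosen 15°C merely to spare the fast fibres. Both types can tolerate about three minutes of activation at 37°C, given glutaraldehyde-fixed ends, an initial activation at 15°C and tiny length changes. Fear of losing them would be a poor reason by itself to cool.

But my colleague's measurements were made at 15°C, and matching them is the whole purpose. Warming my fibres would confound the comparison. I will use our standard protocol.

I will verify the bath temperature, check tension around each sweep, and reject poor fits or losses above 10%. For numbers, I will test 12/(1 − e) per type, taking e from our usual exclusions at 15°C. Since I type fibres afterwards, I will divide that by the scarcer type's share on our gels.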